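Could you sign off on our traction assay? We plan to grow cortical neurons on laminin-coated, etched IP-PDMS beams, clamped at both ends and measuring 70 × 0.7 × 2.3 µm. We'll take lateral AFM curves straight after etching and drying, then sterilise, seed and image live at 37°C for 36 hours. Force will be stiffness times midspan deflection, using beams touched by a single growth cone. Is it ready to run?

Look at the order of your steps: the sensor goes into liquid after its stiffness has been settled. A fine strand held at both ends can behave like a guitar string, resisting a sideways push largely through its tautness. Anything that slackens it afterwards makes the earlier calibration too high.

Your beams are measured dry and pulled wet, and immersion alone cuts their stiffness about sixfold, probably by relaxing some shrinkage tension. A growth cone pulling with 5 nN would be recorded at about 30 nN, and ordinary neurons would look exceptionally strong.

So move the AFM step into liquid before you run. Print beams near the substrate edge and mount it at 90°, so that you push across the thin width. Use a calibrated tipless cantilever with stiffness k_c within threefold of 0.002 N/m. Take slow curves on rigid substrate and at midspan, and divide the first slope by the second to get S. Then k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt. Check linearity over the deflections your neurons produce, and repeat in warm medium across the 36 hours, where you should see little further change.

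Expect the result to be three to eight times higher than a calculation without prestress. That gap needn't mean you measured wrongly, so keep the wet value as it stands and use it for every force.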